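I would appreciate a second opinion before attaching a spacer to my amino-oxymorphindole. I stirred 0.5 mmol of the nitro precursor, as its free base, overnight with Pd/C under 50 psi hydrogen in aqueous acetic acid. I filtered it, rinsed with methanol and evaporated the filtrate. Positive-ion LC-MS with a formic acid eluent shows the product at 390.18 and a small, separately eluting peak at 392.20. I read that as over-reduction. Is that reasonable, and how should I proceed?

Data like these arise when the catalyst keeps working after the nitro group has become an amine. Taking up one more molecule of hydrogen, for example by opening the ether bridge, adds 2.02 Da and produces a compound with its own retention time. A long run under pressure gives it more opportunity to form.

When such a hydrogenation is run in HCl buffer, one must also consider a monochlorinated amine at +34 Da. You used the free base in acetic acid and rinsed with methanol, so there was no chlorine source and that concern does not apply. Your reading is the right one, and you can proceed in the ordinary way.

1. Overlay the traces for 390.18 and 392.20. The product's own weak isotope signal will lie under the main peak. Count only the separately eluting peak as over-reduced material.

2. Check that the reduction is complete by extracting 420.16 for the nitro precursor and 406.18 for the hydroxylamine.

3. Estimate the impurity level from the UV trace. Treat the figure as approximate, since the two compounds may absorb differently.

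4. Purify the product before attaching the spacer, because the over-reduced compound also carries an amine that can react. Run LC-MS on the pooled fractions to confirm that it has gone.

5. Record a proton NMR spectrum of the purified amine. If you need to know where the extra hydrogen went, examine the isolated byproduct too, as its mass alone does not prove that the bridge opened.

6. Remove residual acetic acid, which could compete in an amide coupling, and attach the spacer as planned.

For the next batch, keep the same catalyst and acid. Sample the reaction earlier and stop once the nitro compound and hydroxylamine have been consumed. Keep the used catalyst wet during filtration, since it can ignite when dry.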